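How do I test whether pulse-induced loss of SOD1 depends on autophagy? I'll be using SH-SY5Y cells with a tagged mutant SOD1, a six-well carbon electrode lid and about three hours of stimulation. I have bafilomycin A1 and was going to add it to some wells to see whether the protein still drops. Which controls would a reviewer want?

The essential control shows that bafilomycin raises LC3-II in wells that are actually being pulsed. Stimulation can knock LC3-II back to near vehicle level in drug-treated SH-SY5Y cells, probably because the block weakens. Checking the drug only in quiet wells would miss that.

With your SOD1 line, cross drug or vehicle with stimulation or sham, handling the shams identically, lid included. Add the drug ahead of time, leave it in while pulsing, and collect every well as the stimulator stops. Blot LC3-II alongside SOD1. Staining for p62 or LAMP-1 can change too little to warn you.

Compare the drug-induced LC3-II increases between the two pairs. No clear increase in shams means that your drug or assay needs fixing. A clearly smaller increase with pulses leaves the block unverified. In that case, check for cell damage, then try another dose, followed by another blocking method. Both can fail, so repeat the comparison.

Complete rescue of SOD1 points to lysosomes. Claim persistent loss as evidence against autophagy only with a clear LC3-II increase that stimulation leaves undiminished.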